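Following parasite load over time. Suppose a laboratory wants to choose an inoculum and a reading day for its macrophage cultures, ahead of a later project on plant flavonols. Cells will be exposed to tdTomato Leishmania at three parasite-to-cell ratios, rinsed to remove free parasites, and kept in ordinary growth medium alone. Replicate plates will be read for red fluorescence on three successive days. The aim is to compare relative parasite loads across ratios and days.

Plate fluorescence is a suitable measure for this comparison. Macrophages and medium contribute very little signal, so differences between wells reflect differences in parasite load.

The readout does fail under certain treatments. Galangin, fisetin and morin, all flavonol aglycones, increase background in infected macrophage cultures at tens of micromolar and conceal the response to dose. Their potency is measured by counting amastigotes in stained cells. In the present experiment, however, the wells hold only cells, parasites and medium. The flavonols belong to a later project and have no bearing on these readings.

Include uninfected macrophages on every plate, and keep the gain, optics, well volume and rinsing procedure constant. Subtract the mean uninfected reading from each infected well, average the replicates, and plot the corrected signal against time for each ratio. Select a combination that gives a signal well above the blank, within the instrument's range, with a healthy cell layer.

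The later compounds will need their own interference checks. For choosing the inoculum and the day, use the fluorescence readings directly.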